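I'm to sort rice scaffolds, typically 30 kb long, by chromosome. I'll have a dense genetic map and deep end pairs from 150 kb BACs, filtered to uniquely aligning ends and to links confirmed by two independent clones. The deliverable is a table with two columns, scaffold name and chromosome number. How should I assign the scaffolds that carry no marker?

Chimeric clones are the obvious worry, but a chance chimera is most unlikely to be confirmed by a second clone.

More interesting is that my links reach five times the length of my pieces. Such links jump over neighbours, so one region can turn into several interleaved chains, each counting the others as empty space. That may well happen here, leaving super-scaffolds that are too long and locally unresolved. If I needed order or distances, I would first make intermediate joins from a close relative's assembly.

But could it change my table? Two scaffolds at opposite ends of a BAC lie on the same chromosome, however many others sit between them. Interleaved chains that each carry a marker will all get the same, correct number.

So I'll link directly with the BAC pairs, give each chain the chromosome of its markers, and list chains without consistent markers as unassigned. This job needs no bridging step.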